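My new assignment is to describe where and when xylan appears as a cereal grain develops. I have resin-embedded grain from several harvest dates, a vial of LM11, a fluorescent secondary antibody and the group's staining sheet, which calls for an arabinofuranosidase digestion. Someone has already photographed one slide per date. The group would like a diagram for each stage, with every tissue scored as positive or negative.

An antibody image records only the xylan that the antibody can reach, and access differs between neighboring tissues. Our sheet deals with arabinose alone. In differentiated oat, that brightens the aleurone but leaves the next three or four layers almost empty, although they label strongly after NaOH. Acetyl groups are the likely obstacle. Above all, then, I need alkali-treated sections before scoring anything negative.

This is my plan for adjacent sections.

1. I swell the walls for 30 minutes in 2 M urea and wash thoroughly with PBS.
2. I try 0.1 M NaOH at room temperature for 30–60 minutes. That is only a starting point, so I vary strength and time to find the gentlest treatment giving plateau labeling without damage or detachment.
3. I give parallel sections arabinofuranosidase or plain buffer instead, and another lichenase, since mixed-linkage glucan can obstruct binding too.
4. I wash to neutrality, with about three five-minute changes of PBS.
5. I block for 30 minutes with 1% BSA in PBS.
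6. I apply LM11 in that blocker for at least an hour at room temperature and overnight at 4 °C, then wash and add the secondary.
7. I test specificity on unmasked sections. Xylanase digestion and LM11 preincubated with wheat arabinoxylan should each leave no signal.
8. I photograph everything at identical settings and compare tissue by tissue, because overall brightening can conceal a region that hasn't responded.

The diagrams will follow the alkali series. Weak maternal tissues, or sparse labeling where chemistry finds plenty of xylan, would suggest remaining masking. Every harvest needs this comparison, as masking can make xylan seem to arrive late.

The evidence is qualitative and comes from oat, so other cereals need testing. NaOH also loosens walls and breaks ferulate esters, so a gain won't prove acetylation, nor will brightness give content. If we add antibodies against ester-dependent epitopes, those slides must skip alkali.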